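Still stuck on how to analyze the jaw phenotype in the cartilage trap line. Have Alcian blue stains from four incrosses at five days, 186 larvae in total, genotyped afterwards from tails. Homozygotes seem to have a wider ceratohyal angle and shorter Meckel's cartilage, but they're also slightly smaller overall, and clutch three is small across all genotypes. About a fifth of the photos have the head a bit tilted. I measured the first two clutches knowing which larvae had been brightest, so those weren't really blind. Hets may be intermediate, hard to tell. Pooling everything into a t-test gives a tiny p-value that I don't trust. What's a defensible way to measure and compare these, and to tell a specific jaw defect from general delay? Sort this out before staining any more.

I'll remeasure everything blind, then compare genotypes within clutches, adjusting for size. First I'll have someone code and shuffle the images, and I'll set a tilt rule based on left-right symmetry. Failures get remounted and rephotographed, or excluded, with exclusions tallied by genotype. Ceratohyal angle will be my primary outcome and Meckel's length secondary. Repeating 30 images will show my measurement error.

For each outcome, I'll fit a linear model with genotype, clutch and size, treating clutch as fixed because there are only four. With the tails gone, eye diameter is a reasonable size proxy, provided the eyes aren't specifically affected. Keeping genotype as three categories lets me estimate the het effect directly. I'll report differences with confidence intervals, with and without size adjustment, and plot each clutch. Clutch three stays in, and I'll check that the effect holds in the two clutches I hadn't measured with brightness in mind.

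If homozygotes fall on the wild-type curve of jaw shape against size, delay is the simplest explanation. An offset at matched size supports a specific defect, especially if pectoral fin cartilage looks normal. Small isn't necessarily young, though, so if it remains ambiguous, my next stain will be siblings at four, five and six days, with length measured before clipping, to see whether mutants simply resemble younger wild types.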